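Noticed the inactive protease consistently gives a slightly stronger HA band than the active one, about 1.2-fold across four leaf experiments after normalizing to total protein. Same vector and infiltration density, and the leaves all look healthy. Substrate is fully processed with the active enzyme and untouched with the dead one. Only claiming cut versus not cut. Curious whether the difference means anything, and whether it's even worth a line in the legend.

It probably means very little, and it doesn't affect your claim. A 1.2-fold difference is near the limit of what a western can measure reliably, although seeing it four times suggests it could be real. Active proteases often accumulate slightly less than their dead counterparts, for example through self-cleavage or faster turnover.

The direction also works in your favor. There is at least as much dead enzyme as active enzyme, so poor expression can't explain the uncut substrate.

I'd show the HA blot with its loading control and do no further experiments. A line is optional, but "Active and inactive proteases accumulated to similar levels in four independent experiments" would cover it.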